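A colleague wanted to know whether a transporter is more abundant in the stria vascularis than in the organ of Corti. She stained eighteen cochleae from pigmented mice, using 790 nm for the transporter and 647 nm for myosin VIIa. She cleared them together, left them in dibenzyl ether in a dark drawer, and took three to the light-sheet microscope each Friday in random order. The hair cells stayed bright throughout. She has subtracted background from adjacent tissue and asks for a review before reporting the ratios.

The ratios from the later Fridays cannot be trusted. Beyond one to two weeks in dibenzyl ether (DBE), the stria becomes fluorescent regardless of staining, at 647 nm and almost always at 790 nm. This can overwhelm genuine label and inflate precisely her ratio. Bright hair cells show only that their dye lasted, and fading pigment can even make affected ears look better. Randomisation merely distributes the error, while adjacent tissue lacks the glow she needs to subtract.

She should rely on scans from the first week and repeat the rest as follows.

1. She should settle the medium first. Ethyl cinnamate (ECi) keeps signal and background stable for several weeks, but leaves more pigment, so she must confirm that the transporter shows. Six weeks of storage would need checking.
2. All incubations should stand still, apart from occasional inversion during dehydration, because rocking can tear the organ of Corti.
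3. Each ear should be trimmed of spare bone and vessels and set in 1% low-melt agarose, with the modiolus perpendicular to the optical path.
4. Dehydration takes an hour each in 20, 40, 60, 80 and 100% ethanol, then a night in fresh 100%. Ears can then enter ECi at least overnight and remain there, dark, at room temperature.
5. If she keeps DBE, she should start only that Friday's ears, on Tuesday. After dehydration come three hours in 2:1 dichloromethane:ethanol, two 15-minute dichloromethane washes and about a day in DBE. Imaging must follow within a week, with at least an hour's equilibration if the chamber holds ECi.
6. Other ears can be stained later or wait uncleared in PBS with azide, dark, at 4 °C. Neither that hold nor prolonged ECi storage after DBE has been tested.

Since these time limits rest on limited, qualitative evidence, she should carry no-primary controls alongside and plot regional intensity against storage time in each channel. Strial brightening marks her cutoff.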